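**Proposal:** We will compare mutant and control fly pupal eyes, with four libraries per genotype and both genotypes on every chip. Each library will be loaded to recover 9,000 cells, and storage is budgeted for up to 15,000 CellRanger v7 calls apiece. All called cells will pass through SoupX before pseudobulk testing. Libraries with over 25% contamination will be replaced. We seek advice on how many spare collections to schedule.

**Review:** The usual concern would be confounding genotype with batch, but running both genotypes on every chip takes care of that.

I am more interested in the replacement rule, which trusts a quality score calculated from whatever an automatic filter admits, even when it admits far more than was expected. If the extra items contain little except background, a score of this kind can report the filter's generosity as dirt in the sample.

Here, as many as 6,000 calls per library could be empty droplets or damaged cells. Empty droplets look almost wholly ambient to SoupX, which probably pulls its estimate upward. You could replace sound libraries and overcorrect others that narrowly pass. Since only some libraries may be affected, uneven subtraction could also add noise or mimic a genotype difference.

The number of spares therefore cannot be based on those scores yet. CellRanger v7 can overcall heavily, and the surplus low-UMI barcodes can multiply the contamination estimate several times over. Please schedule a reanalysis step ahead of any new collection. Wherever excess calls coincide with a separate low peak in the log UMI histogram, rerun with `--force-cells=10800`, going higher if that peak vanishes. Set a threshold at each library's own trough, and discard the barcodes beneath it unless they show distinctive markers. Recluster, run SoupX with the complete raw matrix, and confirm that nearby caps give similar estimates. Apply the 25% rule only to those figures.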